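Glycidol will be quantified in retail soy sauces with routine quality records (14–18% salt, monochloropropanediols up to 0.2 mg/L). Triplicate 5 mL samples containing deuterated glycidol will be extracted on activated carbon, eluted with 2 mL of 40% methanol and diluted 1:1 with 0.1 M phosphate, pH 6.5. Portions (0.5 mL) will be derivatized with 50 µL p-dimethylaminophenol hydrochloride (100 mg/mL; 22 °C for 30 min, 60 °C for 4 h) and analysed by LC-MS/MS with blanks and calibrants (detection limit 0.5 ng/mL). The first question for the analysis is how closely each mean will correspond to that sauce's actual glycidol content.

Deuterated glycidol corrects for extraction losses, incomplete derivatization and ion suppression, but not for glycidol formed from monochloropropanediols during heating. That cyclization depends on hydroxide, however, and the reagent hydrochloride (about 29 µmol against 25 µmol of phosphate) should lower the pH to roughly 5.5. Conversion over four hours at 60 °C should then be, as a rough estimate, a few tenths of a percent or less. Even at 0.2 mg/L, with full recovery, 0.3% would add only about 0.4 ng/mL, just under the detection limit. Each mean comfortably above that limit should therefore closely reflect the sauce's actual glycidol content, within replicate and calibration uncertainty.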